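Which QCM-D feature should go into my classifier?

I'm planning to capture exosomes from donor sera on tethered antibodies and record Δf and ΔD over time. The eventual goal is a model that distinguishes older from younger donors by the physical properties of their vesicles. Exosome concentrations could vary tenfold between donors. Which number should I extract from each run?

Use ΔD/|Δf| at one fixed |Δf|. For tethered exosomes, this ratio increases roughly 40% when the shift is tenfold smaller, so endpoint ratios would let your model learn concentration. Extrapolating linearly to zero won't fix that, because the intercept changes with the fitted range.

Keep the tether, medium, overtone and normalization constant, and zero both channels just before capture. Choose a shift well clear of noise that every donor's sample reaches. Feed the classifier the ratio at that shift, alongside measured vesicle size so that size is accounted for.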